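When is equal treatment an unfair test? Crystallographers can find that an enzyme accepts its natural substrate, yet stays empty when offered a highly charged mimic at the same pH. The mimic needs more acidic surroundings, possibly because nearby groups on the protein must first take up protons.

Biochemists making protein in yeast extract can likewise misjudge fuels. Creatine phosphate beats a sugar phosphate in desalted extract but can lose in crude extract, probably because desalting removes helpers needed to break down sugar. Both tests happen to suit one contestant.

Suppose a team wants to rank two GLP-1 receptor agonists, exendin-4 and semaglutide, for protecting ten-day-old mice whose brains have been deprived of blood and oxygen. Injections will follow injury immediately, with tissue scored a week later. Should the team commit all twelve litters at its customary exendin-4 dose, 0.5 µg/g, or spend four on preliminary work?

One candidate would be inheriting the other's conditions, and whichever lands further from its own best range tends to be underrated. Dose is this team's pH or extract, and semaglutide could be wrongly discarded.

The particular danger has to be learned from the animals. At that dose, semaglutide can cause rapid, prolonged low blood sugar and deaths in injured pups while exendin-4 does not, probably hiding its protection. So do the preliminary work. Measure glucose in injured pups before dosing and after 30 minutes, 2 hours and 24 hours. Before ranking the drugs, retest semaglutide as a single 0.25 µg/g injection with 2 mg/g oral glucose, confirming that blood sugar stays normal.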